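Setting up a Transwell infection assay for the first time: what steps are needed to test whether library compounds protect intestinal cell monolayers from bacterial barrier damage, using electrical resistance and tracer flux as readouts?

Start with Caco-2 cells on 0.4 µm inserts, and pilot the infection before screening.

- Seed about 100,000 cells/cm² and grow for 21 days, until blank-corrected resistance plateaus, typically above 300 Ω·cm².
- Remove antibiotics a day ahead. Try apical MOIs of 1, 10 and 100, choosing conditions that roughly halve resistance within 4 to 8 hours.
- Pretreat for an hour with 10 µM compound, keeping DMSO matched and below 0.5%.
- Run triplicates with uninfected, infected vehicle, compound-only, cell-free and EGTA (leak) controls.
- Read resistance hourly against each insert's baseline, at constant temperature because cooling raises it.
- Finally, add 1 mg/mL 4 kDa FITC-dextran apically and measure basolateral fluorescence after one to two hours.

Check hits for antibacterial activity, cytotoxicity and fluorescence interference, then confirm with a dose response.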